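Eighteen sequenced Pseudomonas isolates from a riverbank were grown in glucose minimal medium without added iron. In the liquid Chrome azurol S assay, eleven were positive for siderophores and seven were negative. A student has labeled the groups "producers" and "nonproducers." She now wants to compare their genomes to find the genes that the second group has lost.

**1. What must she establish before comparing genomes?**

She must verify the labels. Capable producers can test negative on glucose, so no genes need be missing.

**2. Would switching to succinate settle it?**

No, because succinate can hide other producers. She should grow every isolate on glucose and succinate in parallel, adding a third substrate such as benzoate where feasible, and read each against its own medium blank.

**3. How should she regroup the isolates?**

Production on any substrate makes an isolate a producer. Consistent negatives remain provisional, especially if they grew poorly.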